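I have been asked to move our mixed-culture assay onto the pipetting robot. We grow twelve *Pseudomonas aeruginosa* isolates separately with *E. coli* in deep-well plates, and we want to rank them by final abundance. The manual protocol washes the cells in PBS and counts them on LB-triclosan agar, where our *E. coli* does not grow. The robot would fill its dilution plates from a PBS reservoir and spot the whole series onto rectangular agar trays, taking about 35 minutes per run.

Most people would first spot each isolate straight from broth onto triclosan agar, see healthy growth, and approve the run. That control skips the buffer, and the buffer matters. Half an hour in PBS can cost this species roughly a quarter to three quarters of its colonies on LB-triclosan, although the cells remain viable. Strains suffer unequally, so my ranking could partly reflect handling. Plating density also seems to matter, which rules out a fixed adjustment across spots.

I will put LB broth in the reservoir and use it for the washes too, keeping the plates cool and the run short to limit growth. Vogel–Bonner minimal agar without triclosan would let me keep PBS, but I would have to confirm that it suppresses our *E. coli*.

I know of no validation for robotic spotting. I will run three independent pure cultures per isolate through the full program in each liquid, then divide triclosan counts by plain LB counts. I want ratios near one and roughly tenfold drops between spots before ranking anything.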